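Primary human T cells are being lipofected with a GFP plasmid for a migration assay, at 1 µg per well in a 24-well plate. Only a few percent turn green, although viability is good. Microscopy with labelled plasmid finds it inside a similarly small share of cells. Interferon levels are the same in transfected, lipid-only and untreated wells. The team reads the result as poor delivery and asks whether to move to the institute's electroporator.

Green cells arise through two successive events, so their frequency is f = u × e, where u is the share that internalize plasmid and e is the share of those that express it.

A low f can reflect either term. When uptake is plentiful and transfection induces interferon, as in PC-3, surplus DNA may depress e. Lowering plasmid steeply at unchanged lipid is then worth trying.

Here interferon does not rise, and u is only a few percent. Because e cannot exceed one, f cannot exceed u, and it is already close to that ceiling. Even perfect expression would add little. The team is right to work on delivery:

1. Electroporate with the supplier's program for T cells in the relevant activation state, using the recommended cell number and DNA amount.
2. Include a pulse without DNA and an untreated sample.
3. Return the cells promptly to warm medium.
4. At 24 and 48 hours, compare viable count × positive fraction with the lipofection yield.

T cells express antiviral genes constitutively, which may still limit expression, but nothing here suggests a response provoked by excess plasmid.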